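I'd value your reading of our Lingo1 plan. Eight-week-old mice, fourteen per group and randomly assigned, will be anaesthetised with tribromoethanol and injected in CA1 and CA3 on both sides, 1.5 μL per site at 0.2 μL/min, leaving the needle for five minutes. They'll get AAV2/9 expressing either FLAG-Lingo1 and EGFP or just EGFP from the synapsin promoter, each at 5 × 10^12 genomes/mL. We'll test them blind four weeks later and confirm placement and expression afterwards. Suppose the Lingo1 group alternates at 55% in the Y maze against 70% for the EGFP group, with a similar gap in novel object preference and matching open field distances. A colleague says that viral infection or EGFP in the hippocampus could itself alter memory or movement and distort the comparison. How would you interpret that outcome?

I'd conclude that overexpressing Lingo1 in hippocampal neurons impairs spatial working memory and object recognition. I raised the virus and EGFP, but could they really create that gap? They would have to affect one group more, and both get the same surgery, capsid, dose, promoter and fluorescent protein. If anything, the smaller control construct may make more EGFP, so any toxicity from it would narrow the difference. Besides, 70% alternation is about what healthy mice achieve, so the baseline looks intact, and matching open field distances argue against a movement problem. With placement and expression confirmed, I'm happy to attribute the deficit to Lingo1. Your EGFP group is the right comparison.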